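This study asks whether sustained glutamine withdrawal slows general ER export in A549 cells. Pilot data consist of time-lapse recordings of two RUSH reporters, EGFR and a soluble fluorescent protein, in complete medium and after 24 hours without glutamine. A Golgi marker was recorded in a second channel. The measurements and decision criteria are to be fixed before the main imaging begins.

**Decision rule.** We will declare general slowing only if it appears in RUSH, in a mutant FKBP cargo disaggregated with 50 µM synthetic ligand, and in endogenous SNAP-tagged ERGIC-53. Our RUSH reporters count as one line of evidence, because withdrawal could alter their shared release. Slowing restricted to them will be classed as cargo- or assay-specific.

**Conditions.** Every assay will cover 0, 2 and 24 hours of withdrawal, with triggers supplied in matching medium. The 2-hour group tests responsiveness. Prolonged starvation can leave RUSH delayed when the other readouts have normalized, but whether this applies here is unknown.

**Endpoints.** Marker-defined Golgi intensity, sampled each minute and scaled from baseline to peak, will be fitted to 1 − exp(−kt), with a lag if residuals warrant it. Half-time equals ln(2)/k. For ERGIC-53, imaged every few seconds, the export proxy is the initial intensity slope of new peripheral puncta.

**Reporting.** Starting with about 20 cells per condition and three independent experiments, we will present each assay's treated-to-fed ratios and confidence intervals without pooling assays.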